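Reading only the first hour of a rolling circle DNA amplification, I would conclude that more uracil, which supplies dye-binding sites, always means more fluorescence. Hours later, sparse uracil can win, probably because neighbouring dyes suppress each other's light.

I would misjudge light-cured gel droplets too. Adding initiator powder sounds like insurance, but it can scatter the particle sizes, probably because the surfactant making up most of it upsets orderly dripping. Both adjustments carry a cost that eventually exceeds their return.

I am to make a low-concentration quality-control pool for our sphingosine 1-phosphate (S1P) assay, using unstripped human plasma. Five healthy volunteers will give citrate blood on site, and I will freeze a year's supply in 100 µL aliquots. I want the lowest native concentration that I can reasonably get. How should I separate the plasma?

Wanting an extreme result tempts me toward an extreme setting, where hidden costs are likeliest to dominate. Centrifugation is my uracil or powder. It clears platelets and their S1P, but tightly packed red cells possibly put some back, leaving my pool higher than necessary.

Since 2000 g or more for 20 minutes can slightly increase S1P, I will begin with an immediate 1800 g for 10 minutes. I can expect that to read lower only after counts confirm platelet removal. If many persist, the separated plasma gets 15,000 g for 10 minutes before freezing. Experience elsewhere is mixed, so I will first test this against a long, hard spin on divided donations.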